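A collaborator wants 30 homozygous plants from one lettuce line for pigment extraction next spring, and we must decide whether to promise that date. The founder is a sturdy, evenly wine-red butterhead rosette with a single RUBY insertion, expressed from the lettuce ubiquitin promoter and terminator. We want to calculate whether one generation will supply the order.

Each seed requires a functional ovule and functional pollen. With S selfed seeds, Mendelian transmission gives S/4 homozygotes, so 30 requires about 120 seeds.

Ordinary lettuce gives S ≈ 1,000. Strong RUBY expression apparently disables pollen, even yellow pollen on sturdy plants, so limited evidence suggests S ≈ 0–50. Expect a dozen homozygotes at best, and possibly none.

The ovules still work, so secure the line by applying wild-type pollen from the first flower. Those crosses yield no homozygotes, so decline the date and count the actual harvest. For dependable seed, rebuild with a weaker cassette.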